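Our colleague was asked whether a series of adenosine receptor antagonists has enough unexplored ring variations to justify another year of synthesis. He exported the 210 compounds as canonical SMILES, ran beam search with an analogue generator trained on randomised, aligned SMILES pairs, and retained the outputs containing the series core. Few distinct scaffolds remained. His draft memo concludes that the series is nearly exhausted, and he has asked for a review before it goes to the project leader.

The memo's conclusion is premature, because the shortage may come from how the inputs were written. A model trained on aligned pairs sees many examples whose openings match. Writing from left to right, it appears to keep early atoms and alter later ones. Canonical SMILES often start in a side group, so this run may have spent its edits on the core, producing molecules that the filter then removed.

He should repeat it with the core at the front of every string.

1. Express the core as a substructure query and match it in each antagonist.
2. Shuffle the numbering repeatedly with RDKit's RenumberAtoms, writing each version with canonical=False.
3. Compare the matched atoms with _smilesAtomOutputOrder and select one string per compound that opens with the core. Merely rooting at a core atom lets the traversal wander off early. If branches always intervene, take the string that finishes the core soonest.
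4. If the decoder is accessible, supply the opening core tokens as already generated. Make sure they neither fix a substituent nor close a site he wants varied. This is a smaller gain than reordering.
5. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. Draw thousands per input, since a few hundred will miss scaffolds.

He should then test whether the generator can find what the team has already made. For each input, divide the distinct known Bemis–Murcko scaffolds recovered by the number known, omitting that input's own scaffold from both counts. Average these recalls and give pooled recovery separately.

Sampled recall may rise severalfold, but support for this is narrow and the mechanism is inferred. On a small subset at the full budget per input, he should compare canonical, randomly rooted, core-first and forced-prefix inputs under both decoders, looking for gains in both core retention and recall. Even a good run may miss most known scaffolds, so sparse output alone cannot justify closing the series.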